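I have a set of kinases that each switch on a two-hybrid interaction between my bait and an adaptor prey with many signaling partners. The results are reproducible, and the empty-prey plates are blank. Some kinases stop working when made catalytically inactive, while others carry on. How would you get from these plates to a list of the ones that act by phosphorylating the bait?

Take both groups into mammalian cells. It is tempting to reject kinases that work while inactive, but a single protein can be both a physical connector and an enzyme acting on your bait. When the connection is enough for growth, the plate cannot reveal the enzyme's contribution. Mark those hits as undetermined.

For every hit, set up replicate transfections of bait plus active kinase, inactive kinase or empty vector, and verify comparable expression. Isolate the bait by immunoprecipitation and normalize its phosphoprotein staining to its total protein. In parallel, capture bait on immobilized recombinant prey and normalize to input. Your list consists of kinases whose active form pushes both numbers above both controls, beyond experimental scatter. Treat the rest as "not detected", because bulk staining can miss an individual site.

Use the plates, together with a kinase-prey co-immunoprecipitation, to order that list for functional testing. Put kinases that need activity in yeast and do not bind the prey first. Proving that any of them phosphorylates the bait directly will require purified proteins.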